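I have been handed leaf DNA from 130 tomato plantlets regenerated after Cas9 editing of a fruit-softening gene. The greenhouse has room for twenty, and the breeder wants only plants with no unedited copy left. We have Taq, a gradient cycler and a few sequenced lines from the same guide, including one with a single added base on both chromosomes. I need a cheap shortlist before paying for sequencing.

I should screen with a wild-type-specific primer, tuning both annealing temperature and magnesium on the sequenced lines first. At the usual 1.5 mM MgCl₂, Taq can prime across small indels, and I would compost plants we want.

I'll amplify 400–500 bp around the cut, then reamplify 0.5–1 ng with an inner protospacer primer ending on the PAM's first base and a downstream partner.

In ordinary master mix, 62–65 °C for 16–30 cycles may be enough. Experience varies between labs, so my single-base insertion line has to settle that. In parallel, I'll try 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂ for 40–45 cycles, holding dNTPs at 200 µM. I want a level just above wild-type failure, probably 0.8–1.0 mM, where wild type amplifies three times running and the mutants never do.

Regenerants can be chimeric, so I'll check that roughly 1% wild type in mutant DNA still shows. Plants with an outer product but no inner band go for sequencing, since in-frame edits might still function.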